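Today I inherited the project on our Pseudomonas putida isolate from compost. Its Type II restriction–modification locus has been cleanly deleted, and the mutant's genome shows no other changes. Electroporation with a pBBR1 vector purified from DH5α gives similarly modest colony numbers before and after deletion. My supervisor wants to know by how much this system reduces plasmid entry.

First I will disable the endonuclease alone, keeping methylation intact. Fold restriction is that strain's colonies per microgram over the parent's, provided the vector's sites are unprotected.

The full deletion could mislead me because methyltransferase loss can derepress a nuclease that attacks methylated DH5α DNA. Genome sequencing would miss that, and its prevalence is unknown. To check, I will electroporate the full deletion with vector from DH5α, the parent and itself, then repeat with the methyltransferase restored or an empty vector. A substituted barrier predicts that self-derived DNA wins and that restoration rescues methylated DNA.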